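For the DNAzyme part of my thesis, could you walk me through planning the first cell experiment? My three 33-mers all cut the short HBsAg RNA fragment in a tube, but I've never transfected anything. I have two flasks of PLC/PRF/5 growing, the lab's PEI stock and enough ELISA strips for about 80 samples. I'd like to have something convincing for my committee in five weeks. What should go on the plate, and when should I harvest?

Start with a small delivery pilot, since getting the DNAzymes into cells is the likeliest obstacle. This week, freeze one flask as backup, expand the other, and order a fluorescent oligo, a scrambled 33-mer and catalytically inactive versions of your candidates. If yours are unmodified, reorder them with a 3′ inverted dT to slow degradation, and protect the controls identically.

In week two, seed 24-well plates at about 60,000 cells per well, aiming for 60-70% confluence the next day. Try 100 nM fluorescent oligo (about 0.5 µg in 500 µL) at PEI:DNA mass ratios of 1, 2 and 3. Mix in 50 µL serum-free medium, wait 15 minutes and add dropwise. Wash and refeed after five hours, which also removes existing HBsAg. Pick the ratio giving the most nuclear signal in healthy cells, or switch to Lipofectamine if none works. Spend six ELISA wells finding a dilution of untreated medium that reads in range.

Spend six more comparing scrambled complexes with untreated cells. Branched PEI carrying DNA this long can roughly halve secreted HBsAg regardless of sequence, which PEI alone and viability checks won't reveal. Your line may differ, but if HBsAg drops, switch to Lipofectamine and recheck.

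In week three, run untreated, reagent alone, scrambled and your three DNAzymes in triplicate at one dose and ratio, making 18 samples. Collect medium at 48 hours and check viability, since toxicity also lowers HBsAg. Freeze parallel wells for RNA.

Repeat twice in week four with your best candidate, adding its inactive version. That leaves spare strips and a week for mishaps. Calculate knockdown against the scrambled control. Consistently beating it should convince your committee, and beating the inactive version supports cleavage over simple antisense action.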